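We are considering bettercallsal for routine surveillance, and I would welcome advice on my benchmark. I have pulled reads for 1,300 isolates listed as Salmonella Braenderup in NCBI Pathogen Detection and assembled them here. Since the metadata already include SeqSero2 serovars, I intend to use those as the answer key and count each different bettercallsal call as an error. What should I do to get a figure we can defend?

Rerun SeqSero2 on all your assemblies, then report bettercallsal's concordance (matches divided by isolates compared) with stored and local calls separately. The two keys may differ by several percent, mostly toward one serovar, which could explain most apparent errors. Evidence for that rate is narrow, so rely on your own count.

For conflicting groups, build a tree of the disputed antigen gene with confirmed references, and cluster cgMLST profiles and gene content separately. Relabel when these back the local calls. Don't let SISTR's cgMLST label decide, because it can call an antigenically different neighbour Braenderup.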